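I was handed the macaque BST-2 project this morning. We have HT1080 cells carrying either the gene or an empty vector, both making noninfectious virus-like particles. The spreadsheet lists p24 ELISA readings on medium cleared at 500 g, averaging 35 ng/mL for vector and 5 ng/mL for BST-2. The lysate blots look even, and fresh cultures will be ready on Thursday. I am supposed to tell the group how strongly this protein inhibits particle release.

I should pellet Thursday's media and base the answer on the pellets. The spreadsheet says sevenfold, but the kit responds to p24 whether or not it came from a particle. BST-2 can tether particles while free antigen keeps escaping, so that 5 ng/mL might be mostly soluble. Sevenfold in medium could then be something like thirtyfold in particles. Even lysate bands would not warn me, and more replicates would only repeat the bias.

First I will put aside some of each clarified sample. I will ultracentrifuge equal volumes of the rest through 20% sucrose to limit soluble carryover.

Next I will assay the inputs, the resuspended pellets and everything left above them, and convert the readings to nanograms. Pellet plus leftover must account for input. I need particular care with the BST-2 tube, because aspirating its tiny pellet would make the protein look more potent than it is.

Then I will divide pellet by input to get a pelletable fraction, f, for each condition. My reported number will be vector pellet over BST-2 pellet, with each normalized to cellular Gag. Before normalization, it equals the medium ratio × f(vector) / f(BST-2).

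Last, I will blot twofold dilutions of the vector pellet beside the undiluted BST-2 pellet and see where the capsid bands match. I will also look for a shift in Gag cleavage, as our kit may underread the precursor. Calling the result a particle ratio assumes similar Gag per particle, which I should state.

Could I just multiply seven by a standard factor? No such factor exists, and findings elsewhere are mixed. If my two fractions prove similar, the simple assay will do. For now I will say that supernatant antigen falls sevenfold, that this is probably a floor for the particle effect, and that I cannot give a percentage retained.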